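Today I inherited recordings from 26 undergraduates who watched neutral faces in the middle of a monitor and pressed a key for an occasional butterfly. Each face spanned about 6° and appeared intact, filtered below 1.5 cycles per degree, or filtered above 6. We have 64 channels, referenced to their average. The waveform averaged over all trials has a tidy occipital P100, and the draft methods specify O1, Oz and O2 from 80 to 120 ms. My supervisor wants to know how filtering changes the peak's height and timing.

A quick analysis could report a tiny, oddly timed high-pass P100 without having measured a P100 at all. With stimuli like ours, the high-pass deflection can point downward at all three drafted electrodes, likely through overlap with the early negativity to fine detail. The tidy overall trace proves little, because the intact and low-pass responses can mask it. Adding lateral channels to the pool would mix opposite polarities in one condition and inflate the amplitude effect by an unknown amount.

First, I'll change the planned sites to PO7 and PO8 throughout.

Second, I need to see whether our data reverse, since findings vary among laboratories. I'll draw separate grand averages for the three conditions at O1, O2, Oz, PO7 and PO8, and map the scalp at about 100 ms. I'll keep only electrodes that peak positively in all three, judging by shape and polarity and ignoring where the effect looks strongest.

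Third, the drafted window is too tight, as a high-pass peak can fall near 140 ms. It has no agreed place in the order of either latency or amplitude. I'll begin with 60 to 140 ms for everything and go later if any peak lacks a margin. For each student, condition and electrode, I'll save the voltage and time of the tallest local maximum.

Fourth, I'll review those picks by eye. An early or late one is acceptable if it is a clear positive peak ahead of the N170, the trough at P7 and P8 between 130 and 200 ms. Where there is none, I'll flag it and look for inverted polarity. If picks pile up on a limit, I'll remeasure every condition with a wider window.

Finally, amplitude and latency each go into a repeated-measures analysis of spatial frequency by hemisphere. I'll verify the ordering against the traces, and avoid equating earlier with faster processing, because some overlap may survive laterally.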